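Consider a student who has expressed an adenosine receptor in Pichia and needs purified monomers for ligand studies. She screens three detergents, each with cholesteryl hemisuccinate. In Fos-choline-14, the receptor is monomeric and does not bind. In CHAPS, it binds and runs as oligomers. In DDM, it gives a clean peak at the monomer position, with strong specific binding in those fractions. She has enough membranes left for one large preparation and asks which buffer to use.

A hasty recommendation would have her blend two failed detergents when she already has one that works. You can see the attraction. When no single detergent gives active monomers, as with the melatonin receptor MT1, Fos-choline-14 can supply the micelles while a little CHAPS, 0.1%, preserves binding. In that situation you keep Fos-choline-14 at least equal to CHAPS by weight, since an excess of CHAPS brings oligomers back.

But look at her third sample. In DDM, the binding travels with clean monomers. A blend supported by experience with one other receptor has nothing to repair here, so she should scale up in DDM.

First, she keeps the buffer, salt, sterol and any stabilizing ligand as they were in the screen. She extracts with a protease inhibitor at the same protein and DDM concentrations, increasing the volume so that the amount of detergent per milligram of membrane stays constant. She then clears the extract at 100,000 × g for 45 minutes.

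Next come affinity purification and size exclusion, with DDM above its critical micelle concentration in every buffer. She collects the monomer fractions and checks their purity on a gel. She also measures particle size by negative-stain electron microscopy, because a uniform appearance alone does not establish that particles are monomers.

Then she measures saturation binding, after removing any stabilizing ligand that would compete. Multiplying Bmax in picomoles per milligram by the mass in kilodaltons, and dividing by one million, gives her the apparent active fraction. Even a good peak can contain inactive protein.

Finally, she compares ligand affinities with those in mammalian membranes, reconstitutes some receptor into nanodiscs, and tests G protein activation with agonist, using empty discs as her control. It is an ordinary purification in one detergent, just as her screen indicated.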